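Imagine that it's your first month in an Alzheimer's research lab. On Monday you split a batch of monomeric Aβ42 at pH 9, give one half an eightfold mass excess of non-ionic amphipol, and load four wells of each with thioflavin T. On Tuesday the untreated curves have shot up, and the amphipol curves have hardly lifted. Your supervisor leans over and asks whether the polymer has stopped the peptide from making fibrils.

Your answer should be, "The fluorescence is lower, and now I'm going to look." Those quiet wells can be full of fibrils. The polymer may settle along them and cover the grooves that the dye needs. Your four wells agree? They would, because they all share the same problem.

So make grids from both halves that day. Dilute to roughly 15 micromolar, allow one minute on glow-discharged carbon, and stain with 0.75 percent uranyl formate. Prepare a grid of polymer alone as well. In the electron microscope, move through several fields and compare. If both halves are rich in fibrils, your dye has misled you.

Now change the order. Make oligomers in dodecyl phosphocholine, add the same amount of amphipol, and pull out the detergent with adsorbent beads. This time you can expect no visible fibrils. And the fluorescence? It's low again! The plate reader can scarcely tell these opposite outcomes apart.

Bear in mind that the evidence is narrow and qualitative, and coating remains a hypothesis. Some additives really do inhibit, and imaging helps you find out which.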